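A few hours of importazole, which blocks nuclear import, can weaken a tagged protein's band in both nucleus and cytosol. I'd have expected the excluded protein to pile up outside. Possibly the plasmid encoding it needs nuclear import to be expressed. Either way, the nuclear loss exaggerates the block.

I also read about calcein, a dye whose brightness in gut organoids is taken to mean weak drug export. Organoids from animals with gut microbes can be brighter even though the tissue has more pump, perhaps because they have more of the enzymes that activate the dye. In both cases, the treatment seems to reach whatever manufactures the signal.

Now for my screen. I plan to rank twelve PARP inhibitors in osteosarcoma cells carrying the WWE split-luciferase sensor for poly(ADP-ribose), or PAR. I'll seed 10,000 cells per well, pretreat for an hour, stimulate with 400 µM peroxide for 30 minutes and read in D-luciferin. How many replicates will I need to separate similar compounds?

That depends on the gap between stimulated and resting wells, and my signal is manufactured too, by an enzyme sitting in the treated cells. Anything that hinders such a step looks like less biology. Luciferase is my equivalent of plasmid expression or dye activation, and I'm bathing it in oxidant. If it dims, the inhibitors have little rise to abolish, and good compounds look useless however many wells I run.

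The reading couldn't give me the limit, but it is known for this sensor. At 30 minutes, light rises from about 12.5 to 50 µM peroxide and is suppressed beyond that, probably through oxidative interference with the readout.

So I'll pilot twofold steps from 3 to 200 µM and screen on the rising part, likely at 25 µM, starting with eight replicates. The nonbinding R163A sensor will get every treatment too. If a compound dims both lines relative to their own vehicle wells, I won't score that as PARP inhibition.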